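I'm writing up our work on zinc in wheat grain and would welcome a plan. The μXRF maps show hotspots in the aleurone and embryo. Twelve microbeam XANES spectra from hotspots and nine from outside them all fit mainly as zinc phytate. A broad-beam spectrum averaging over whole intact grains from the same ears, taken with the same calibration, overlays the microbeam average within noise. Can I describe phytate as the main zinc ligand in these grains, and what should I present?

Yes, you can. Agreement between points on and off hotspots misleads when all the usable spectra come from enriched tissue, leaving a large dilute pool with different chemistry unseen. Such a pool would pull a whole-grain spectrum away from the microbeam spectra. Your broad-beam measurement includes the dilute zinc and matches them, and because the grains were intact, grinding cannot have changed the binding. The ordinary interpretation stands, and you need no further beamtime.

Run your normal linear combination fits, using one set of standards and one fitting range for all the spectra. Show a zinc map with the measurement positions marked, followed by an overlay of the hotspot, off-hotspot and broad-beam spectra with the phytate reference. Tabulate the fitted fractions, uncertainties and residuals, and avoid interpreting minor components that barely improve the fit.

In the paper, state that zinc in these grains is predominantly in a phytate-like form, quote the broad-beam fit for the overall proportion, and note that binding was similar at the positions examined.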